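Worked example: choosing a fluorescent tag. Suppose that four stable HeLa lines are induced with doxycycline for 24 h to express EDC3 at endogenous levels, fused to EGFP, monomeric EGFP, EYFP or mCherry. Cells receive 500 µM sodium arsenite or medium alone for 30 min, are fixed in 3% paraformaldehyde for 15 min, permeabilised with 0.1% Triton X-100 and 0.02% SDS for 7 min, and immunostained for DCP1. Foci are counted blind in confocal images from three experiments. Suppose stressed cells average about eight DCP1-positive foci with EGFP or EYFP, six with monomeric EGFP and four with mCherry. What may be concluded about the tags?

The foci are counted by DCP1 immunostaining, which matters when considering sample preparation. Fixation and detergent can dim fluorescent proteins unequally, but a dim tag would not remove an antibody-stained focus, provided DCP1 is imaged in a spectrally separate channel.

Processing could also dissolve or create condensates. To explain these counts, however, it would have to remove half the foci in one line relative to another, or double them, despite identical handling. P-bodies are generally well preserved by paraformaldehyde, and the brief, mild detergent step follows crosslinking. Some small foci may be lost from every line, but a selective twofold artefact is unlikely.

Unequal EDC3 abundance could alter assembly, but expression is stated to be at endogenous levels in all four lines. The pattern also has a reasonable physical basis. EGFP and EYFP dimerise weakly, and when attached to a self-associating scaffold concentrated in a condensate, they can add contacts that favour assembly. The fall from eight to six with monomeric EGFP fits this mechanism. The further fall with mCherry suggests that other surface properties matter too, since both of those tags are essentially monomeric.

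The tags are therefore not interchangeable: tag choice changes the number of DCP1-positive P-bodies in stressed cells by up to twofold, with dimerisation a likely contributor. The medium-only samples will show whether the difference is already present before stress. The ranking does not identify the most faithful tag, because mCherry might suppress foci just as EGFP might promote them. That choice requires comparison with identically treated cells expressing untagged EDC3.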